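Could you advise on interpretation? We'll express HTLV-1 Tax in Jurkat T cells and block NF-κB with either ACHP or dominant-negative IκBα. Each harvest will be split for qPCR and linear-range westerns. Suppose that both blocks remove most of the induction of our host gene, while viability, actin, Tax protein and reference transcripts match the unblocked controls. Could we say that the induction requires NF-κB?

Two methods aimed at one pathway can share a side effect, so I'd first ask whether something could fool both. In T cells there is a candidate. NF-κB activity can stabilise Tax, and either block may then lower a target just by depleting its inducer, even with Tax mRNA intact. Some labs see this and others don't, which is why it needs checking in one's own samples.

That explanation requires Tax protein to fall, though. Your westerns already make the check, quantitatively and in the same harvest, and in the outcome you describe Tax is unchanged. You would have no need for a plasmid titration. Compare induction across your replicates as usual, show the blot, and report that full induction by Tax requires NF-κB in these cells.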